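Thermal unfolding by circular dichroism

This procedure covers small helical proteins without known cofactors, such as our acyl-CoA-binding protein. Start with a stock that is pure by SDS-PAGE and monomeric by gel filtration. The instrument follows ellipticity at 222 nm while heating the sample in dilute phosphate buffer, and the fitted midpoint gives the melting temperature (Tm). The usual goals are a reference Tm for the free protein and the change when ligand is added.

A midpoint taken straight from the stock may credit the protein with stability that comes from stray metal. Zinc and similar ions from reagents or equipment can cling to surface groups, survive the columns and stabilise the fold. The curve looks normal whichever instrument records it. Little is known about how often or how much this matters, so make the following comparison.

1. Set aside half the protein, plus some buffer and ligand. These untreated portions let you see what treatment changes.
2. Rinse Chelex and equilibrate it with assay buffer to a constant pH. Fresh resin is alkaline, and a pH change can itself move Tm.
3. Tumble protein, buffer and ligand in separate tubes for an hour with about 50 mg of resin per mL. Never skip the ligand, because at 10 mM a 0.1 mol% contaminant contributes 10 µM metal.
4. Remove all beads, store in metal-free plastic, and measure pH and concentrations again. Clean the cuvette well so that it does not return metal.
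5. Record triplicate melts of treated and untreated protein, each with and without ligand, matching concentration and ramp rate. Do this at every reported pH, as histidine holds metal better above about pH 6.5.
6. Work out Tm(untreated) − Tm(treated). A difference clearly larger than replicate variation points to metal.
7. Confirm such a difference. Expect a similar Tm with about 1 mM EDTA, using a short path length to limit its absorbance, and no further fall after a second resin treatment. About one equivalent of the suspected metal should raise Tm, which helps exclude damage. ICP-MS can identify the metal.
8. Record the treated Tm as the reference, stating the treatment, and use Tm(treated, with ligand) − Tm(treated, alone) for the shift. Mark unchecked values "as purified" so that readers know their status.

If resin and EDTA both leave Tm unchanged, exchangeable metal is probably unimportant. Neither removes bound organic molecules, and disulfide-rich proteins may be very stable unaided. A true metalloprotein that has been stripped must not be reported as native.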